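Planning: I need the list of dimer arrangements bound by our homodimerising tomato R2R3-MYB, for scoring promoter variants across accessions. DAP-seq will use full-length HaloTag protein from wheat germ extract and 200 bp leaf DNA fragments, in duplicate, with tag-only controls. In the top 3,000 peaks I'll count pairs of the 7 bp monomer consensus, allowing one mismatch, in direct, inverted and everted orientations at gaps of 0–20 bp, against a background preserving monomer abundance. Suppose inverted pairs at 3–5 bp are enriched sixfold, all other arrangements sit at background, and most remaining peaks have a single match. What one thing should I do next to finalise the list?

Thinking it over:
A sixfold enrichment confined to inverted pairs at 3–5 bp looks like real dimer geometry, so I'm tempted to write down that one arrangement and stop. Could it be an artefact? My background preserves monomer abundance, so simply having many sites won't explain it, and duplicates with tag-only controls should deal with fragments that stick to the beads or tag. Fragment length isn't limiting either, since my widest pair spans only 34 bp of a 200 bp molecule. Leaf DNA methylation may hide individual sites, but I see little reason for it to erase one spacing everywhere while sparing another built from the same sequence.

What bothers me more is what my search was able to find. I required two recognisable copies of the monomer consensus, each with at most one mismatch, and no overlap. When two MYB domains bind together, their sites could share bases, or protein contacts could let one subunit accept a sequence it would never bind alone. Either arrangement could be scored as a single match. Background counts for the other orientations therefore only exclude pairs of nearly intact sites.

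That makes the remaining peaks the informative ones, because most have exactly one match. They may reflect a dimer holding on through one subunit, which is quite plausible for an R2R3 domain. But if some contain an altered partner site, I would score promoter variants in that half as harmless when they could abolish binding. Simply allowing more mismatches in a 7 bp word would bury the signal in chance hits.

So I'll align the single-match peaks on their match, orient them by strand, and look for enriched sequence at each fixed offset, including overlapping positions, against unbound genomic matches with similar base composition. Any partner pattern recurring in both replicates joins the list, and if the flanks show none, I'll finalise it with inverted 3–5 bp alone. I trust that entry strongly, but its being the only one remains an open bet.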